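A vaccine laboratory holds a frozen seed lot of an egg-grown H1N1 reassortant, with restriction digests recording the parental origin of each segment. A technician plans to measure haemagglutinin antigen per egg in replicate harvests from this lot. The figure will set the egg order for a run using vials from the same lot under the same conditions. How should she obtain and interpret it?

**1. Most people would start by assaying the lot as it stands and averaging the harvests. Is that right?**

Yes. She should use the routine antigen assay with its reference standard, and calculate the mean yield per egg and the variation between harvests.

**2. When would the digest record be too little to go on?**

It would fall short if she wanted to say that a particular segment caused the yield. Egg-grown reassortants typed by digestion occasionally show both parents' versions of a segment on sequencing, and nearly all carry amino acid differences from their parents. Such a claim would require sequencing the tested stock and showing that yield follows the segment across verified clones.

**3. Which fact settles her case, and what should she do?**

The run will use the very lot she measures. Any mutation or second population in it already contributes to her reading, so she needs no extra sequencing or subcloning. She should divide the antigen required by the mean yield per egg, add the usual allowance for variation and losses, and place the order.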